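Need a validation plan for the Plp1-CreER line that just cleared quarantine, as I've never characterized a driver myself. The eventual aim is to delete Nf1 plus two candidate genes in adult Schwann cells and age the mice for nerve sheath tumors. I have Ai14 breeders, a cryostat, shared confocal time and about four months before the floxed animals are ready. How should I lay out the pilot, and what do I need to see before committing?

Cross the driver to Ai14 now, and use the pilot to establish both how well it hits Schwann cells and where else it recombines, because rare cells elsewhere can produce the tumors that end an aging study. Three or four trios should give you mice to induce in about ten weeks and sections by week thirteen.

Use four to six Cre-positive mice per group, including both sexes, for full dose, low dose and oil alone, plus two tamoxifen-treated Cre-negatives. At six weeks, give 75 mg/kg tamoxifen IP in corn oil daily for five days, or two days for the low dose, and harvest two weeks later. Keep a few extra induced and uninduced mice aging, and house oil controls separately because tamoxifen transfers between cagemates.

Perfuse with 4% PFA, postfix nerves for about two hours, cryoprotect in 30% sucrose and cut at 12 microns. Native tdTomato is bright enough. Take sciatic and trigeminal nerves, brachial plexus, roots with ganglia, and skin. Count tomato-positive cells among several hundred SOX10-positive nuclei per mouse, using MBP and p75 to distinguish myelinating from Remak cells. Teased fibers help here.

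Also survey brain, spinal cord, optic nerve, gut, heart, lung, adrenal, liver and spleen, and check marrow by flow, since Nf1 loss there can cause myeloid disease. Expect oligodendrocytes, satellite and enteric glia, and possibly melanocytes. Screen on a widefield microscope to save confocal time. Add a CD31 costain, starting with skin, and check the vessel lining for tomato by confocal. Your line may label no endothelium, but rare labeled cells are easily taken for adjacent Schwann cells and can seed vascular tumors with a permissive gene combination.

I'd commit if roughly half or more of Schwann cells label reproducibly, including Remak cells, with little leak and no unexpected population likely to become a competing tumor. If labeling elsewhere is troublesome, try the low dose or local 4-hydroxytamoxifen on the sciatic nerve.

Ai14 recombines more readily than most floxed alleles, so confirm deletion of all three genes in nerve from your first experimental mice. Include an Nf1-only arm, budget for a year or more of aging, and necropsy every early death fully.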